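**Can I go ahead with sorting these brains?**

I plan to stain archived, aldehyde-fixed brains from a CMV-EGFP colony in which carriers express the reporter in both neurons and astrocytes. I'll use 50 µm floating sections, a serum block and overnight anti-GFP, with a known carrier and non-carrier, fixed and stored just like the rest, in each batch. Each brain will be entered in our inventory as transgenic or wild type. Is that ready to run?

**Best answer**

Calling something negative because a probe fails to bind is risky in fixed material, since fixation can leave a protein in place while hiding the part that the probe recognises. In GFP brains this is probably why astrocytes can look nearly blank until the sections are heated. It may well happen in yours.

To produce a wrong entry, though, it would have to erase the signal from a whole carrier brain. You need only one yes or no per animal, and your carriers also express GFP in neurons, which stain brightly by the routine method. Missing every astrocyte would not move a brain into the other category.

Stain as planned, compare each brain with your two controls, and record those with clear cellular GFP as transgenic.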